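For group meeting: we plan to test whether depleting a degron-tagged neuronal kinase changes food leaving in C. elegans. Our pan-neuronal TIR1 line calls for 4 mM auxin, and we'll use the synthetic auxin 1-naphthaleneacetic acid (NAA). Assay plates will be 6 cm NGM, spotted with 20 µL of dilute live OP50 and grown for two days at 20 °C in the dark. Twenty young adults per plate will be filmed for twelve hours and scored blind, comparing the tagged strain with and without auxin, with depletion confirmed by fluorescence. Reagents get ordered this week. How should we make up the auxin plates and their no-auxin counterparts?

The standard recipe would have us add NAA to cooled agar, add vehicle to the controls and seed both alike, so we should ask what else would differ by filming time. Solvent is one candidate, since ethanol affects worm behaviour, but the water-soluble potassium salt of NAA removes it and avoids adding acid. An extra 4 mM potassium is small beside what NGM already contains and is easily matched. Breakdown is little worry either, because NAA is stable and our plates are kept dark.

The bacteria are more troubling. We would be asking a dilute OP50 inoculum to grow for two days on 4 mM of an aromatic weak acid, and auxins at millimolar levels can slow bacterial growth. In many degron experiments a thinner lawn hardly matters, but food leaving depends directly on how much food remains. Twenty adults grazing a small patch for twelve hours would deplete a thinner one sooner and leave more often. We could then see a convincing auxin effect unrelated to our kinase, and neither blinding nor confirming depletion would expose it.

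We don't know how large that growth difference would be, but we can largely design it out. Spotting equal amounts of already grown bacteria equalises the starting food, and omitting peptone limits divergence during filming. That may shift baseline leaving, though equally in both groups. It leaves the possibility that NAA affects the worms directly, which the tagged strain alone cannot distinguish from kinase loss.

So we'll order potassium NAA and pour one batch of peptone-free NGM, split after cooling to about 55 °C, with 4 mM NAA in one half and 4 mM potassium chloride in the other. In place of the two-day growth, we'll spot both with 20 µL from one washed, concentrated suspension of live OP50 shortly before the assay. We'll also run the untagged TIR1 line on both plate types. We're fairly sure a difference confined to the tagged strain would then reflect kinase depletion.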